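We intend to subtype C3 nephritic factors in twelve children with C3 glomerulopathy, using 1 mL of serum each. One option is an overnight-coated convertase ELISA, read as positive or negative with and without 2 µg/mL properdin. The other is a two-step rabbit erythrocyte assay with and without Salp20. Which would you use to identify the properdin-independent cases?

Your first option asks only whether a signal survives one small dose of something that may suppress it. Survival above a cutoff is compatible with a large loss, and tells you little about activity at a larger dose.

Blood contains more properdin than your wells would. Antibodies that it inhibits, probably by competition, often stay positive at 2 µg/mL, so you would overcount independent cases. Looking for a drop won't rescue this, because independent antibodies lose some binding too.

Use the erythrocytes, since remaining ELISA-positive does not make an antibody independent. Mix patient and normal serum equally, and follow decay with and without Salp20 at 6.25 µg/mL of undiluted serum to block properdin. Stabilization either way means independent, only with blockade means inhibited, and only without blockade means dependent. Then back up each assignment by titrating properdin in the ELISA, including zero and 0.5–4 µg/mL.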